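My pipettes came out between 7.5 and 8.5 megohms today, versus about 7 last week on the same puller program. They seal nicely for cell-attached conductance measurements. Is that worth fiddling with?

No, leave the program alone. A change that small is normal with humidity, filament ageing or a different batch of glass, and a fresh pipette solution can do it too. An extra megohm won't affect single-channel conductance, since even 10 pA across it produces only 0.01 mV of error.

Keep noting the resistances. If they climb steadily past about 10 megohms, or you start getting too many empty patches, inspect the filament, rerun the ramp test if your puller has one, and lower the final heat slightly for a wider tip.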